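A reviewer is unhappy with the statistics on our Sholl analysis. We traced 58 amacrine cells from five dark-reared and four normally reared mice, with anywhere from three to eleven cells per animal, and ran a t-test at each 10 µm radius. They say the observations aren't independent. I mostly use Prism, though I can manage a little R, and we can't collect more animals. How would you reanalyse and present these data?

The reviewer is right: cells from one mouse are related, as are neighbouring radii within a cell, and rearing was applied to nine animals. You can fix the analysis without more mice.

I'd reduce each cell's curve to one primary measure, such as area under the Sholl curve, and fit a mixed model with mouse as a random effect. Prism's nested t test (version 8 onwards) does this and handles unequal cell numbers. In a Nested table, make each rearing condition a data set and each mouse a subcolumn, then enter its cells down the rows. The R equivalent, using lmerTest, is lmer(auc ~ rearing + (1 | mouse), data = cells). Peak intersections and arbor radius can be secondary measures, with Holm correction. As a check, run Welch's t test on the nine mouse means, especially if the model estimates zero variance between mice.

If your claim concerns where branching changes, average the cells into one curve per mouse, entering zeros beyond each arbor's end. Run a two-way repeated measures ANOVA with the Geisser-Greenhouse correction and report the rearing by radius interaction. Drop the tests at each radius, or use Šídák correction if you need them. Check also that amacrine subtype and retinal eccentricity are comparable between groups, since either could mimic a rearing effect.

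For the figure, show each mouse's curve as a thin line, with group means and error bands calculated across mice. Beside it, plot the area values as small dots for cells, coloured by animal, and large dots for mouse means. Give both sample sizes, the difference with its 95% confidence interval, and the exact p value.

In your response, agree with the criticism and explain that the animal is now the experimental unit. Some significance may disappear. If so, soften the claim and show which effect sizes remain plausible, because five versus four mice cannot rule out a moderate effect.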